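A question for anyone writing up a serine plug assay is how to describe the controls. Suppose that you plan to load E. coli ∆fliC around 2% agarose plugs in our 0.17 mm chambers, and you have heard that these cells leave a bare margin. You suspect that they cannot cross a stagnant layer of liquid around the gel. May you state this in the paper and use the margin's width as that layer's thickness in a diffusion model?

1. State the effect plainly. Non-swimming ∆fliC cells are absent beside the plug about 20 minutes after loading. This accompanies loss of swimming, rather than loss of serine attraction, and should not be described as repulsion.
2. Offer the stagnant layer only as a possibility. It is unproven, and a thin skirt of agarose could instead hold settling cells outside the imaged plane. Do not enter the width as a liquid-layer thickness.
3. Inspect your own margin. Load the mutant and its swimming parent around separate buffer-only plugs, and image straight away and at 20 minutes. Focus from floor to ceiling to reveal the actual gel boundary and any overlooked cells.
4. Record the width and exclude the empty area from fluorescence ratios, because it provides no cellular signal.
5. Base the accumulation analysis on swimmers, since a ∆fliC denominator exaggerates attraction whichever explanation holds. Use wild type at a buffer plug and ∆tsr at a serine plug, both in the background of your test strain.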